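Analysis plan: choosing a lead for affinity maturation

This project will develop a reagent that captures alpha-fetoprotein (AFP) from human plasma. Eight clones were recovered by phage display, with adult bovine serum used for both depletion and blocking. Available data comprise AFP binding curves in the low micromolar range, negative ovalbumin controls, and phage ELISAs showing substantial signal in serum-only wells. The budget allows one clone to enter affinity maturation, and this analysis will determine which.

Selectivity over albumin will be established before clones are ranked by affinity. Albumin is a structural relative of AFP and the main protein in the blocker. Clones recognising it may survive depletion, as the serum-only signal hints, and ovalbumin is unrelated and cannot expose them. Ranking on AFP affinity alone could commit the budget to a reagent that plasma albumin would swamp.

Each clone will be titrated against AFP, purified bovine albumin and human albumin in twofold steps from about 0.08 to 10 µM, with one orientation and fitting model. Ovalbumin will be tested at the top concentration, and the parent scaffold will face the same panel.

We will calculate Kd(albumin)/Kd(AFP) for each species, marking any Kd above 10 µM as approximate. Ratios near one will exclude a clone. The frequency of depletion failure is unknown, so all eight will be measured.

Because plasma albumin vastly exceeds AFP, the lead must also recover AFP spiked into plasma. If none qualifies, we will change blocker, counter-select with purified albumin and retest.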